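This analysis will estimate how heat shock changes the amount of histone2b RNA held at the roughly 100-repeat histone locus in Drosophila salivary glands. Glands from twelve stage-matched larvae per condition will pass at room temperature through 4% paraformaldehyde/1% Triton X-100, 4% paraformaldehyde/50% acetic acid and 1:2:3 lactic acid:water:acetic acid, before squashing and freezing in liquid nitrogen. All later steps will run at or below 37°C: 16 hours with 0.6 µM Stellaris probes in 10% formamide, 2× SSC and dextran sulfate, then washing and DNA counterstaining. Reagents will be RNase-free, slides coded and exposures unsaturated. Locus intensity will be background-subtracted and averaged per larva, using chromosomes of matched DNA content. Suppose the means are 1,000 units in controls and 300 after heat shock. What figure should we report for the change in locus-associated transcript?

I start with histone2b RNA at its genes. Finished transcripts leave for the cytoplasm, so I am following nascent and locally retained molecules. Formaldehyde anchors these to chromatin, while Triton, acid and squashing remove loosely held material. Some RNA will be lost, but brief acid exposure, freezing and RNase-free handling should leave targets for short tiled probes. A shared fractional loss cancels in the ratio. To create this result, recovery would have to be over three times worse after heat shock, which I have no reason to expect.

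Next I ask whether the probes could bind the genes themselves, since a hundred repeats on a polytene chromosome offer many targets. That requires single-stranded DNA. Acid can disturb base pairing, but this chromatin is crosslinked first, and even conventional acid squashes need deliberate heat or alkali denaturation for efficient DNA hybridisation. At 37°C in 10% formamide and 2× SSC, the duplex stays far below melting, even overnight. Any small, constant DNA contribution would slightly understate the decline: an illustrative 50 units would turn 70% into 74%. An RNase-treated slide could measure that floor, but I wouldn't expect it to change the conclusion.

Finally, washing removes free probe, background subtraction handles diffuse fluorescence, unsaturated exposures preserve proportionality, and matched DNA content keeps template numbers comparable.

I would report an approximately 70% decrease in locus-associated histone2b RNA, to 0.30 of control, with a confidence interval from the twelve larval means per condition. That figure describes RNA held at the locus, rather than total cellular transcript or transcription rate.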